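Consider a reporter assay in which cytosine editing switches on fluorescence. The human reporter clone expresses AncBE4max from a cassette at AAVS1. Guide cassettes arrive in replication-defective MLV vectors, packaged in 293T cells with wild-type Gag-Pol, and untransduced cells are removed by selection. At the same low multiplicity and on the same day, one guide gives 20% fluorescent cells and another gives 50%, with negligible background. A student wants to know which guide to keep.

Start from the signal: the fluorescent fraction depends on editor supply, guide effectiveness and time. When particles carry a Gag-editor protein, supply depends on translating Gag, so native viral codons can depress editing and humanizing them is worth testing.

Here the editor comes from the clone's genome, so Gag never enters the supply term. Both cultures share supply and time, and selection removes untransduced cells. The remaining variable is the guide. Compare the fractions directly, confirm them in replicate transductions, and keep the guide that gives 50%.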